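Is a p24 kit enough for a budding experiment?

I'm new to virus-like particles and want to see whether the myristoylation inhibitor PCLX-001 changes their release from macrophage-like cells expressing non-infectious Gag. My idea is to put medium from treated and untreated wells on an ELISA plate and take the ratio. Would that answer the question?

A p24 ELISA counts antigen whether or not it is inside a particle. In one engineered THP-1 line, this drug roughly triples supernatant p24 while particle release becomes undetectable, probably because unassembled Gag escapes into the medium. Your ratio could therefore point the wrong way.

Clear treated and vehicle media, ultracentrifuge them through 20% sucrose and blot the pellets for Gag. Include treated medium spiked with vehicle supernatant to confirm recovery, and call an empty treated lane below detection. Judge release from those pellets.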